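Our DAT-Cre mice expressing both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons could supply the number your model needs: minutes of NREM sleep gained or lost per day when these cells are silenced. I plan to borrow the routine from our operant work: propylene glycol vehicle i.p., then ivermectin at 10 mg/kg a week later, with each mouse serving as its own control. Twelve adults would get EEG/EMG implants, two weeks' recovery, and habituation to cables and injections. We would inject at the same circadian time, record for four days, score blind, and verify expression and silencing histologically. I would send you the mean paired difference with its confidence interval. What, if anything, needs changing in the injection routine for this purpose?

Let's start with the fixed order, since it's tempting to counterbalance it. Ivermectin is lipophilic and clears slowly, and GluCl silencing lasts for days, so giving it first could contaminate a vehicle recording a week later. Vehicle first makes sense. Propylene glycol and the injection occur in both sessions, and you've matched circadian time, so those should largely subtract out.

What remains in the subtraction, though? The second session adds silencing, but also ivermectin everywhere else in the mouse. With a molecular weight near 875, 10 mg/kg is about 11 micromoles per kilogram. P-glycoprotein keeps brain levels much lower, but even one percent of that body average would be around 100 nanomolar in total drug, and enough must get in to open GluCl. Ivermectin also acts on native GABA-A, glycine and P2X4 receptors, and peripheral tissues see much more of it. I can't find a margin there that lets us assume sleep is untouched.

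Would a slight effect matter? A mouse spends roughly 600 minutes a day in NREM, so a five percent change is 30 minutes, which could be comparable to the effect you're after. An animal could perform normally in a short, motivated operant session and still sleep that much more or less in its home cage. And we can't just discard the first few hours, because the lingering drug that sustains silencing could sustain a side effect too.

Pairing doesn't help with that, since every mouse gets drug and silencing together. Histology can support that the intended cells were affected, but can't tell us which minutes of sleep they account for. You could get a tight confidence interval around the wrong quantity. Lowering the dose would risk weaker silencing while leaving the same ambiguity.

So I'd keep the dose, timing and order, and run the identical routine concurrently in a similar number of littermates lacking functional GluCl. That also captures any drift between the first and second weeks. For the model, send the ivermectin-minus-vehicle difference in the GluCl mice minus the same difference in those controls, with its confidence interval. Calculate it for each of the four days, so that the onset and fading of silencing don't dilute the number.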